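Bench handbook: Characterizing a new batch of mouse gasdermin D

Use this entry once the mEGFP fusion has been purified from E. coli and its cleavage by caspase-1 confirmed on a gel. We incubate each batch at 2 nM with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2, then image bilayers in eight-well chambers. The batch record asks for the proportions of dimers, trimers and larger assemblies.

Habit says to add 1 mM DTT or TCEP, but either can leave far fewer assemblies on the membrane.

1. Leave reductants out, and exchange stocks containing them, because no harmless dose is established.
2. Check for S-acylation, since E. coli batches can carry it. Apply N-ethylmaleimide, then hydroxylamine, then capture thiols and immunoblot against a hydroxylamine-free control.
3. Give one parallel incubation 1 mm-scale comparison dose, 1 mM DTT, because experience elsewhere is mixed and your batch needs checking.
4. Record spots per area before oligomer proportions, because failed assemblies can rinse away unseen.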